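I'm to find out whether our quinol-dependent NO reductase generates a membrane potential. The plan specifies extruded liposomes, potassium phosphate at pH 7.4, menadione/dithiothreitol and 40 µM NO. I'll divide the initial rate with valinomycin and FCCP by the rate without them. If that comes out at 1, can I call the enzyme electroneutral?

I'd be measuring a process by the difference that drugs make. But that difference includes whatever else they disturb, and an opposing effect can cancel the one I want. Neurophysiologists meet this when blocking N-type calcium channels in certain dendrites: coupled potassium channels open less, the spike widens, and calcium entry actually rises.

For me, the opposing effect would be slower catalysis, offsetting release from the gradient. I could end up denying charge transfer that really occurs.

Valinomycin does inhibit one reductase of this class directly, so I need to check ours. I'll solubilise it in detergent and test valinomycin, FCCP, the mixture and CCCP against solvent. Fresh liposomes will then get only a protonophore that passes, probably 10 µM CCCP. Initial slopes must go too, since 40 µM NO can hold back the uncoupled rate especially. I'll compare separate traces as each passes 8 µM. If the ratio is still 1, I'll write "consistent with electroneutrality" and measure the potential directly, in case a gradient-insensitive step limits turnover.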